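To learn how a bacterium makes its brown pigment, microbiologists look for the precursor in the culture fluid. For pyomelanin, that compound can peak at the first tint and be nearly gone while darkening continues, probably because it oxidises quickly. Waiting for a deep brown can therefore lead to the wrong pathway.

The general point is that intermediate states need not survive until a process is well advanced. A late sample understates whatever has since been consumed or reversed.

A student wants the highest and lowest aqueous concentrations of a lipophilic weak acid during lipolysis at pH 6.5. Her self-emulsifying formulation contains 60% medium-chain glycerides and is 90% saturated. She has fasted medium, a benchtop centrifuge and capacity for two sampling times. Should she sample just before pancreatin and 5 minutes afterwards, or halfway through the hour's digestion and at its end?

The second schedule leaves the opening stages unobserved, much like waiting for a dark culture. What may disappear here is drug held outside the aqueous phase. Both late samples could fall during recovery, giving too narrow a range.

The analogy cannot locate the extremes, which are facts about this formulation type. Fine droplets stay in the supernatant, so the concentration can be highest before digestion. It can be lowest minutes later, when drug enters a transient dense oil and precipitate, possibly because early digestion products overwhelm the medium.

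She should take the first schedule, inhibit lipase at once, and spin both samples at 9,800 g and 37 °C for 15 minutes. When withdrawing supernatant, she must avoid the drug-rich oil just above the pellet.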